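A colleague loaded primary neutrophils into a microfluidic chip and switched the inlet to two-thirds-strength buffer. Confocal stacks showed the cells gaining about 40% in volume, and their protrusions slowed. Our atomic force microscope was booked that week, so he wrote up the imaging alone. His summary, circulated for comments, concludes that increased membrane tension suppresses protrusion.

Measure tether force before naming tension as the cause. Use the cantilever on the same cells before and after an equivalent buffer switch, alongside isotonic controls, and report the force ratio with its confidence interval. This swelling demands only about 25% more area, since 1.4^(2/3) ≈ 1.25, and neutrophil wrinkles store roughly four times that. They may simply have unfolded with no lasting tension rise. Published findings are inconsistent, so check directly. Unless force increases, the summary should say only that hypotonic treatment slowed protrusion.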